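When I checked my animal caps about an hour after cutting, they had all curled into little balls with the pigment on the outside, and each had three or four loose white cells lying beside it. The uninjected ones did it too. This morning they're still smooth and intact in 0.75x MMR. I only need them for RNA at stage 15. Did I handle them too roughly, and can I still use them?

No, you weren't too rough, and yes, you can use them. Healthy caps round up within about an hour as the pigmented outer layer closes over the inner cells. A few loose white cells are just deep cells shed from the cut edge, and being smooth and intact the next morning is a good sign. Damaged caps turn whitish and fluffy and keep falling apart.

Leave them in 0.75x MMR, moving them to a fresh dish if there is much debris. When you collect:

- Stage them by intact siblings kept at the same temperature. Check those now, since stage 15 comes roughly 17 to 18 hours after fertilization at 23°C in X. laevis.
- Pool about 10 caps per condition, which is plenty for RT-qPCR. Remove the medium and either homogenize straight away in lysis reagent or snap freeze and store at minus 80°C.
- Take uninjected caps as your baseline and a whole sibling embryo as a positive control.

Keep the caps submerged while transferring them, because they burst at the air surface.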